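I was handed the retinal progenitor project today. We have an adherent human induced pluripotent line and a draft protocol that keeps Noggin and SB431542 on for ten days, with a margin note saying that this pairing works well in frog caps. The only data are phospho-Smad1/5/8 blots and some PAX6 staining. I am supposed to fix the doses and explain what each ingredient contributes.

My biggest question is whether SB431542 belongs here. Blocking BMP and Activin/Nodal together favors retina in Xenopus caps, but sustaining it can repress eye-field genes in adherent human embryonic stem cells. Even the first four days of SB431542 can do harm. That evidence is narrow and transcript-based, and labs get differing results, so I must test our line. PAX6 won't settle it, because other forebrain cells express it too.

I also can't assume that omitting the drug spares Smad2. In caps, truncated type II BMP receptor can suppress Smad2 while BMP is only partly blocked, and Noggin can hit both pathways as well.

First, I'll run twofold dilutions down from our Noggin dose, plus a zero, in three independent cultures.

Second, I need a readable phospho-Smad2 band, so I'll load 20–75 µg of lysate made with phosphatase inhibitors. An SB431542 lane will be my inhibition control. The frog concentration of 100 µM shouldn't be carried over, so I'll find one that spares phospho-Smad1/5/8 here.

Third, I'll blot both phospho-Smads, both totals and a loading control. If totals are stable, the activity left is treated phospho-Smad over loading, divided by the same ratio in matched controls. I'll check target transcripts too, such as ID1 for BMP and LEFTY for Nodal.

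Fourth, I'll keep the dose that lowers BMP furthest without pushing phospho-Smad2 outside control variation. Partial blockade is acceptable. If nothing passes, I'll change inhibitors or call the treatment dual inhibition.

Fifth, I'll cross-check with dorsomorphin, titrated for these cells, watching both pathways and survival.

Last, I'll compare neither inhibitor, Noggin, SB431542 and both, scoring RAX and other eye-field genes, then actual retina formation. If the drug changes nothing, I'll look for Smad2 already being low. It stays in the protocol only if it helps us make retina.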